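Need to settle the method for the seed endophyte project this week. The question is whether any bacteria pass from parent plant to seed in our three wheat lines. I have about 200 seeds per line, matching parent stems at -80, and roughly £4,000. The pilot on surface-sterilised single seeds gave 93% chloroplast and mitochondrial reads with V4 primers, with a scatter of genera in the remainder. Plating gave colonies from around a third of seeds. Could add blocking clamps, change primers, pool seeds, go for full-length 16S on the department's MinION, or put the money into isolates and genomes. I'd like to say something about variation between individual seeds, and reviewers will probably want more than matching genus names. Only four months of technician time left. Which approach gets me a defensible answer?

Put the money into isolates and genomes. Near-identical strains in a parent and its seeds are much stronger evidence than any 16S match, even full-length, and plating seeds individually gives you the variation you want. With a third yielding colonies, you'll have plenty of material.

This week, plate some parent stem, because recovery after freezing without cryoprotectant is the main risk. Then surface-sterilise about 100 seeds per line, crush each separately and plate on R2A and tenth-strength TSA at 20 to 25°C for two weeks. That estimates carriage per line to within about ten percentage points and leaves half in reserve. Keep track of each seed's parent, plate the final rinses, roll some intact sterilised seeds on agar, and process stems on separate days so that cross-contamination can't mimic transmission.

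In month two, freeze each colony type in glycerol and identify it by MALDI-TOF or Sanger 16S. In month three, sequence 35 to 40 genomes at 30-fold coverage or more, concentrating on species found in both stem and seed. Include isolates from unrelated parents, since a match only persuades if those are more distant. Allow roughly £2,500 for genomes, subject to a quote, £1,000 for culture and identification, and £500 for repeats. Keep month four for analysis, looking for pairs separated by only a handful of SNPs.

If the stems yield nothing, sequence the seed isolates anyway, design strain-specific PCRs and test stem DNA, confirming products by sequencing. Clamps, or the chloroplast-avoiding 799F and 1193R primers, are worthwhile only for a small survey of uncultured taxa, with blanks, as your pilot's scatter may be largely reagent background. Pooling would lose the variation between seeds.

Write the result up as strain sharing consistent with vertical transmission, since a common environmental source remains possible. Growing some spare sterilised seeds aseptically and recovering the same strains from seedlings would strengthen the case cheaply.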